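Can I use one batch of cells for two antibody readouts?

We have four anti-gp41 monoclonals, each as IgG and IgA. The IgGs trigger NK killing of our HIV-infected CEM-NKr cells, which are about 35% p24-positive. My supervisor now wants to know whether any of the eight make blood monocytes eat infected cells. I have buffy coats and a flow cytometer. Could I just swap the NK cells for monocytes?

Change the targets too, and use infected primary CD4+ T cells. CEM-NKr suits killing assays because contact is enough there. Phagocytosis requires the monocyte to enclose the target, and CEM cells, being larger than monocytes, are probably too big. Even a well-infected culture can give background at every dose, so you could discard active antibodies. Primary T cells are smaller than monocytes and can be engulfed.

1. Isolate blood CD4+ T cells by negative selection and activate them with phytohemagglutinin for 48 hours.
2. Use them three to four days after your usual infection. You only need 10–40% of viable cells to be p24-positive.
3. Plate 30,000 per well with antibody at 0.05–1 µg/mL for 30 minutes at 37°C. Include irrelevant IgG, irrelevant IgA and no-antibody wells.
4. Add 90,000 dye-labeled primary monocytes for three hours. A specific signal may not emerge before two hours. Avoid substituting THP-1 cells unchecked, since they may lack CD89, the receptor your IgAs need.
5. Wash, stain surface CD3, fix, permeabilize, and stain p24.
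6. Gate on dye-positive cells and place the p24 threshold using the no-antibody wells.
7. Calculate specific phagocytosis as the percentage of monocytes that are p24-positive with test antibody, minus the percentage with its irrelevant control.
8. Confirm that positive monocytes lack surface CD3, which would indicate an attached T cell. Imaging helps distinguish whole ingested cells from virions or debris.

Even a good antibody may turn only a tenth or a fifth of the monocytes positive, against a background of a few percent. Run a pilot to settle dose and timing.

The evidence against the line is narrow, size has not been isolated as the cause, and other labs have had mixed results. Since you already grow CEM-NKr, put it beside the primary cells in that pilot and see whether it holds for you.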